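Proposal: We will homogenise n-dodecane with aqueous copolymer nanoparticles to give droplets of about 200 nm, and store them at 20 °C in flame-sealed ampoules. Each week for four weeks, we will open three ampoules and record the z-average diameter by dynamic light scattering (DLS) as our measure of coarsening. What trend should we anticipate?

Review: Evaporation is the obvious concern over a month, but sealed ampoules dispose of it. I am more troubled that a whole population will be represented by one average, taken with all its sizes mixed together. Quite different distributions can share an average, so its constancy cannot vouch for theirs.

Your z-average may well stay almost flat, tempting you to report negligible coarsening. Yet n-dodecane dissolves enough in water to pass from small droplets to large ones. In these emulsions, for reasons still unresolved, the z-average can hold steady while the droplets grow and DLS polydispersity roughly doubles.

Please base the stability claim on the whole size distribution, especially its width. Examine fresh and weekly samples by analytical centrifugation, which separates droplets by size before detecting them. Start with 1% v/v droplets in 2 mm cells, stepping from 500 to 4000 rpm. Overlay the volume-weighted cumulative distributions, and report the mean, standard deviation and any second population, judging each change against the scatter between ampoules.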